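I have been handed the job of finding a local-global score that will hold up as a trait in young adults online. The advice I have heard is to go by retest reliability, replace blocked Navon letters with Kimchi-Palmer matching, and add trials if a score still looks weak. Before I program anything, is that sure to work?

Is retest the right criterion? Yes. I need people to keep their order between sessions, and split-half can rank these tasks backwards.

Does matching repeat better? Yes, for two scores. Single-match reaction-time bias retests around 0.7 over a week, against 0.4 for Navon, and free-choice preference also repeats well. Matching accuracy and free-choice speed would gain me nothing. I will also be measuring a different bias from Navon's.

Will extra trials rescue a weak score? That has not been shown. It is worth trying when trials are few and both reliabilities are low, but I would have to test 60-75 people twice to find out. Navon reaction-time bias has retested poorly even in a much longer form.

So I will program 32 free-choice and 32 single-match trials in random order, with a 250 ms reference, a 250 ms blank, and choices until response. I will keep two scores: mean choice, coded global +1 and local −1, and the single-match difference of correct median times, local minus global.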